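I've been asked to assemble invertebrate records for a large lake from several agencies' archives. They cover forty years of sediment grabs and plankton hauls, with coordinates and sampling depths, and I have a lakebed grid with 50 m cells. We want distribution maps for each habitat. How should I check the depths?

Many of these observations were made on the very surface I'd be checking them against. Wherever a true value equals its permitted maximum, a little noise makes it look impossible. A drifting boat or a change in lake level could put a good grab below my grid, and deleting it would thin the bottom-fauna maps.

In pooled marine shelf data, deleting records below their pixel can cost about half of those with depths, probably for similar reasons. Results are mixed even there, so for a lake this is only a suspicion. A random sample will show our rate.

I'll exclude gross contradictions using one meaningful contour, such as the edge of the deep basin. Separately, I'll flag and keep records that exceed their pixel by more than the depth accuracy. I'll report both counts, and see whether known sediment dwellers collect among the flags.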